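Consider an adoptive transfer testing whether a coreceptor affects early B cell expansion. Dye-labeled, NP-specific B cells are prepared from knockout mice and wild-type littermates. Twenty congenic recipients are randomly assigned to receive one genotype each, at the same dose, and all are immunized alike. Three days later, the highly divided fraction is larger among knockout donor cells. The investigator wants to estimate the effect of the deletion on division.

A hasty report blaming suppressed wild-type cells would misread this experiment. That concern arises when both genotypes share a host and compete for limited help, and it calls for parallel wild-type:wild-type mixes. Here each recipient received one donor genotype, so the controls never encountered knockout cells and remain a valid baseline. Calculate the highly divided fraction in each mouse, subtract the wild-type group mean from the knockout group mean, and attach a Welch confidence interval. Report this as the deletion's effect on donor cell division under these conditions.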